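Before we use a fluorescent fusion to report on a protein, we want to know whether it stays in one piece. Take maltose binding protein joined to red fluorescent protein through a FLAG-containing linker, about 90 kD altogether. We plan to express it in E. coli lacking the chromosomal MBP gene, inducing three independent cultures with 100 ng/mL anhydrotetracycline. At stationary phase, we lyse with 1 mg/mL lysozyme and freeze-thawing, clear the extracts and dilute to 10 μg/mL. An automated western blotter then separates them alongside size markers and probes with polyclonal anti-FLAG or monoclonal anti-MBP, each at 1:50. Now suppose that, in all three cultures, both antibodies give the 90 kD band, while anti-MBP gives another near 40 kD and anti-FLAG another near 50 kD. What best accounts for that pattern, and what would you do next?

The shared 90 kD band shows that intact fusion is present. The smaller bands each carry only one epitope, and their sizes sum to the whole. This fits a cut between MBP and FLAG, releasing MBP at about 40 kD and a FLAG-linker-RFP piece near 50 kD. The latter is large for RFP alone, about 27 kD, but matches the remainder of the stated fusion. Chromosomal MBP cannot contribute.

One alternative is that DsRed-type proteins can break at the chromophore when heated for electrophoresis. That would leave MBP and FLAG together on one large fragment, detected by both antibodies, so it does not fit. Antibody cross-reaction is also unlikely, since it would require two unrelated bands with coincidentally complementary sizes.

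The real uncertainty is when the cut occurs. Lysozyme and freeze-thawing leave proteases active and expose the linker to envelope enzymes such as OmpT. This could produce much of the fragment signal, and would recur in all three cultures.

The best explanation is therefore partial proteolysis near the MBP end of the linker, upstream of FLAG. Next, split a culture between the usual lysis and immediate TCA precipitation or hot SDS lysis, including an empty-vector control and an exponential-phase sample. Fragments that disappear with immediate denaturation arose during extraction, and call for a change in handling. If they persist, cleavage occurs in the cells, and the linker should be shortened or replaced and retested before red fluorescence is taken to report intact fusion.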